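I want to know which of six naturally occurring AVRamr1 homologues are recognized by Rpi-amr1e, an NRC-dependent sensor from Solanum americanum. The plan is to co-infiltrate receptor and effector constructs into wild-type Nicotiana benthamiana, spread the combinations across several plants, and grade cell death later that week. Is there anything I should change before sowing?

The thing to consider with a transferred sensor is whether it sets off the host's NRC helpers by itself. Its relatives Rpi-amr5 and Rpc2 do, which makes every spot on a wild-type leaf look positive. For those two I would use nrc2/3/4 plants and supply S. americanum NRC2.

But my receptor is Rpi-amr1e, which is quiet in wild-type N. benthamiana and works with the helpers already there. Sharing a donor species with the troublesome sensors is no reason to treat it like them. Replacing its helpers would add a construct and a plant line when there is no background to remove.

Each leaf will carry the routine controls: Rpi-amr1e with empty vector, which should stay green, and Rpi-amr1e with the reference AVRamr1, which should collapse. I'll also infiltrate each homologue without the receptor, rotate positions between leaves, and check protein accumulation for any that give no response. Death that needs both receptor and homologue will count as recognition.

I'm sowing wild-type plants and running the assay as planned.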